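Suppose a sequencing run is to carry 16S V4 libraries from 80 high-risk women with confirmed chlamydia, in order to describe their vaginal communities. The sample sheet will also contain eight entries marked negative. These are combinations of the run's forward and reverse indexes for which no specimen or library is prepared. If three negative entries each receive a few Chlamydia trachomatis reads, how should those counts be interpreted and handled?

The usual first move is to call these reads cross-talk, and tracing their origin shows that this is correct.

An entry's chlamydial count is R = S + C + X. Here S comes from DNA in its specimen, C from contamination of its library during preparation, and X from other libraries' molecules acquiring, or being read as having, its indexes.

For a high-risk woman with a negative clinical test, S cannot be assumed to be zero. Her reads can represent chlamydial DNA that the test missed, on the evidence of a few cases verified in separate specimens.

These eight entries, however, have no specimen, so S = 0. They also have no library, so C = 0. It follows that R = X, whatever causes clinical tests to miss chlamydia. The 80 real libraries supply both the chlamydial molecules and the indexes.

Record the counts as index misassignment in the run summary, drop the eight entries, and analyze the women's profiles as planned.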